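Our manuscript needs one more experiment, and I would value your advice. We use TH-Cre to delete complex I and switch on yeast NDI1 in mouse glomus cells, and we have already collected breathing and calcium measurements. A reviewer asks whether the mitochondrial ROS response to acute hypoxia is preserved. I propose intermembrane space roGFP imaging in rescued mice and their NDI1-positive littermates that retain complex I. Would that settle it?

NDI1 sits on the matrix side of the inner membrane, and both your groups express it. Both could show convincing intermembrane responses while sharing an abnormal hypoxic increase in matrix ROS, where native cells show a decrease.

Answer the reviewer with matrix-targeted roGFP, adding wild types and knockouts without NDI1. Track background-corrected F400/F484 through hypoxia and recovery, subtracting baseline from the last hypoxic reading. If only NDI1 cells oxidize reversibly, report functional rescue with a changed site of ROS accumulation. This reversal has little replication, so your NDI1-free controls are essential.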